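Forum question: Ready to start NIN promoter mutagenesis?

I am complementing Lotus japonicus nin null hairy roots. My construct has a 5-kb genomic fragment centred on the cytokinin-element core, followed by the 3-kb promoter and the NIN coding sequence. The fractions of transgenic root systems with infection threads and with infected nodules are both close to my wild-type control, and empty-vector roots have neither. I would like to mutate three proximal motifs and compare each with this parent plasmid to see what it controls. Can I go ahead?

Best answer: Yes, make the three mutants in the plasmid you have.

This design can mislead when the distant enhancer has been cut back nearly to its conserved core. Such a construct may only just support nodulation, so a promoter mutation can eliminate nodules that would have formed with more flanking DNA. That is the concern with a NIN cytokinin-element fragment of about 1 kb. Yours already spans 5 kb and restores both threads and infected nodules to near wild type, so you have no reason to rebuild it or run a length series first.

Transform each mutant alongside the intact parent and the empty vector, inoculate with fluorescent rhizobia, and harvest them together. For each process, divide the number of transgenic root systems showing it by the number scored. Record total and infected nodules separately, and section some to confirm their contents.

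Then read the comparison in the ordinary way. If a mutation removes threads but leaves nodules, that motif is needed for root hair infection in your construct, and nodules can form without it.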